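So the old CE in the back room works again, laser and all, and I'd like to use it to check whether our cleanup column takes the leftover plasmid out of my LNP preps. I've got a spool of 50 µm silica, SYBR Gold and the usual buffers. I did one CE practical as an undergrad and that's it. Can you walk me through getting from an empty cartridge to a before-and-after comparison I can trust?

The plan is to separate free plasmid from the particles and measure its peak against standards. You will need a dynamic neutral coating solution to suppress electroosmotic flow, and reversed polarity. On bare silica with normal polarity and pressure, plasmid can hide under the particle peak and make a dirty prep look clean. Have someone check the high-voltage and laser interlocks with you first, and confirm 488 nm excitation with an emission filter around 520–540 nm.

Cut about 40 cm of capillary (30 cm to the detector), or whatever the cartridge requires, with square ends. Burn a 3 mm window in the outer coating at the detector position, wipe it with ethanol and thread it carefully, as it is now fragile. Rinse at about 20 psi with 1 M NaOH for 15 minutes, water for five, coating solution for one and then running buffer.

Use filtered 25 mM Tris, pH 8.0, with fresh 1:10,000 SYBR Gold, kept in plastic and away from light. Dilute samples to about 1 µg/mL total DNA in the same buffer and stain for 15 minutes. Inject at 1 psi for ten seconds and run at −10 kV (cathode at the inlet) and 25 °C with 0.6 psi forward pressure. Plasmid should arrive within a few minutes and particles later, but allow 30 minutes initially. These are starting settings for SYBR Green, so confirm the separation with your dye and prep. Between runs, rinse with coating solution and buffer, without NaOH.

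Start with a blank, then naked plasmid until five injections agree within about 5–10% in area divided by migration time. Run standards from roughly 0.02 to 1 µg/mL, then your prep with and without a plasmid spike. The spike identifies the free peak, which may well be the largest because encapsulated DNA stains weakly. It should grow while the particle peak stays unchanged. Aim for 80–120% recovery.

Now alternate before and after samples in triplicate. Also measure each lysed for ten minutes in 10–50% propanol, at a level where release plateaus, against matching standards, and compare free DNA as a fraction of total. Otherwise, dilution or particle loss can look like successful cleanup. Passing naked plasmid through a spare column is a useful extra control.

Unstable current usually means a bubble or blockage, so flush again. If current is steady but plasmid never appears, check polarity and window alignment, then recoat. If peaks overlap, vary the voltage-to-pressure ratio.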